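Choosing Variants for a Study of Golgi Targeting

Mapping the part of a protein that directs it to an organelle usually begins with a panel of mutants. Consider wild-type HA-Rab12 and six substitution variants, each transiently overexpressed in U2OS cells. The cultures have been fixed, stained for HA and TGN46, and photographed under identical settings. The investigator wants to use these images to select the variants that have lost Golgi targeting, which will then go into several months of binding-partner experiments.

The selection is only sound if Golgi binding would be visible when present. Overexpressed Rab12 has a large cytosolic pool, and direct fixation crosslinks it in place. A correctly targeted variant can then look as diffuse as a defective one. Neither later permeabilization nor tagging the opposite terminus removes this background. The remedy is to release the cytosol before fixation with digitonin, which opens the cholesterol-rich plasma membrane and largely spares internal membranes.

Prepare new coverslips and handle them gently about a day after transfection.

1. Chill a buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, together with a fivefold concentrate.
2. Wash the living cells twice in the normal-strength buffer.
3. Extract on ice for 5 minutes in buffer containing 40 µg/mL digitonin.
4. Wash once, incubate in the concentrate for 5 minutes, and wash again at normal strength.
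5. Fix for 15 minutes in 4% paraformaldehyde, then wash in PBS.
6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
7. Apply HA and TGN46 antibodies, followed by fluorescent secondaries.

These conditions derive from qualitative HeLa imaging and have had uneven success in other laboratories, so validate them on the wild type first. Include unextracted cells, untransfected cells and cells expressing soluble GFP. Retained cytoplasmic GFP calls for longer or stronger extraction, whereas detachment or distorted organelles call for milder treatment. If the wild-type signal disappears, replace the concentrate with normal buffer, since high salt can strip weakly bound protein.

Shortlist variants that are expressed in unextracted cells but leave no Golgi signal under conditions that retain the wild type. They remain candidates, because the assay shows resistance to extraction and cannot measure membrane binding in living cells.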